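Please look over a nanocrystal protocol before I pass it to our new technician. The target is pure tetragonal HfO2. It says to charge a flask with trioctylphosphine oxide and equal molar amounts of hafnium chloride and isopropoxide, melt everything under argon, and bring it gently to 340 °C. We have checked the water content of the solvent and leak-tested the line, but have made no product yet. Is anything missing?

Rewrite the charging step so that the flask contains only solvent until it reaches 340–390 °C. Your technician should premix the two solids in a glovebox, then deliver them in a single portion against flowing argon, with the flask shielded and vented into the hood. That yields tetragonal dots throughout this range, slightly smaller at the hot end. As written, the protocol yields monoclinic rods, apparently because crystals begin forming during the warm-up. Simply heating faster is unproven, as no sufficient rate is known. Require a diffraction check on each batch.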